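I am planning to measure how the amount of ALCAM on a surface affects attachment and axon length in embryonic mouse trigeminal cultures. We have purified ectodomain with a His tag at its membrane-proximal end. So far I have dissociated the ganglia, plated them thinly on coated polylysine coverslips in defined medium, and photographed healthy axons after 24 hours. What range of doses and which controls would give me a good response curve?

First make the space between ALCAM molecules nonadhesive. Glass supports attachment and axon growth even in thin, serum-free, one-day cultures, apparently because cells deposit their own proteins on it. A coating series can therefore look flat when the protein is active, and leaving out polylysine will not cure this.

1. Obtain coverslips with hexagonal arrays of roughly 5 nm gold dots, made by block copolymer micelle nanolithography. Inspect every batch by electron microscopy.
2. Let spacing set the dose. With one protein per dot, molecules per µm² equal 1.155 × 10⁶/d², where d is in nanometers. Spacings of 30, 55, 70, 85 and 140 nm cover about 1,300 down to 60. Begin near the native membrane density and go lower until attachment fails.
3. Cover the glass between the dots with polyethylene glycol (PEG), using a PEG-silane.
4. Bind a thiol-nitrilotriacetic acid linker to the gold and charge it with nickel, so that your tag orients each molecule outward.
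5. Incubate with ectodomain at 1 µg/mL in PBS overnight at 4°C. Give five 15-minute washes and plate.

Accept a run only if PEG-only glass holds essentially no cells at 24 hours. ALCAM immunostaining, cells and axons should all end at the pattern's border. Use laminin as a positive control. Include bare glass too, because findings vary among labs and you need to see how much background your own cultures have.

Analyze neuronal attachment, non-neuronal attachment and axon length separately. Attachment may decline while length holds steady, so allow for both gradual changes and thresholds. Add spacings around any sudden drop or dip. Axons need not outgrow those on glass, since growth against an empty background already shows that ALCAM suffices.

When writing up, remember that patterning also changes orientation and uniformity, so a difference from ordinary coating does not prove that shed proteins were responsible.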